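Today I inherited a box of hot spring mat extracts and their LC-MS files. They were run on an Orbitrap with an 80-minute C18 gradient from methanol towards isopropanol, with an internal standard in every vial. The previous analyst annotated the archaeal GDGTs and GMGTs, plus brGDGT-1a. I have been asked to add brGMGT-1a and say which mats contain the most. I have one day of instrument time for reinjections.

On C18, a bridge does not shift every tetraether in the same direction. Isoprenoid GMGTs come out ahead of their unbridged counterparts, yet brGMGT-1a can come out slightly behind brGDGT-1a. If I copied the archaeal offset from these annotations, I would be searching on the wrong side.

I'll therefore start at the brGDGT-1a apex and follow m/z 1019.994 forward, watching for two humps around 0.4 and 0.7 minutes on, before scanning elsewhere. I need 3 ppm extraction, since the bridged compound's second carbon-13 peak sits only about 9 ppm below brGDGT-1a.

Position won't prove anything, and brGDGT-1b weighs exactly the same. My instrument day should go on fragmenting each candidate to see whether it resists shedding a full alkyl chain.

Those offsets have a narrow basis, and mats might differ, so I'll include a characterised extract and arrange a normal-phase comparison. To rank the mats, I'll total the confirmed peaks across their proton, ammonium and sodium adducts, then scale by internal standard and mass extracted.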